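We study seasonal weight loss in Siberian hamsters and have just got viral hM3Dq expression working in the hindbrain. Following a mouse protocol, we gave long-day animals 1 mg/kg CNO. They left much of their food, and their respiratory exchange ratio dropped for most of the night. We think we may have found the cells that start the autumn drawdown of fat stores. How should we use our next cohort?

Use it to find out whether gentler activation changes feeding in a hamster that stays warm. This species is capable of daily torpor, and driving hindbrain neurons hard might provoke something similar. That would produce both of your observations without revealing anything specific about seasonal appetite.

Run three habituation days and three baseline days in the calorimeter, noting ambient temperature. Then give vehicle, 0.03, 0.1, 0.3 and 1 mg/kg CNO in balanced order, with recovery between sessions. Follow body temperature by telemetry, or at least measure it before dosing and 2 and 24 hours later. Examine energy expenditure hourly, as it can recover long before the exchange ratio does.

Carry forward the smallest dose that curbs eating with temperature and expenditure at vehicle levels. About 0.03 mg/kg is a reasonable first guess, but it is borrowed from one mouse circuit and needs confirming in your animals.

Present any doses that cause cooling as a separate finding. Should every effective dose do so, describe a combined reduction in feeding and metabolism.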